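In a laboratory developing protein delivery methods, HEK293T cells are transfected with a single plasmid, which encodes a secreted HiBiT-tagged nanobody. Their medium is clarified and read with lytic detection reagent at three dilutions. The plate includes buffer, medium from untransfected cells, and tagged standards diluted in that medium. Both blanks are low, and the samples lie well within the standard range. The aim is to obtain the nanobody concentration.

Light arises when HiBiT completes LgBiT and the resulting enzyme turns over substrate. In the linear range, a reading can be written as R = B + kC + bP. Here B is the reagent and medium background, C is tagged protein concentration, k is the calibration slope, P is virus-like particle input, and b is the tag-independent signal per unit of particles.

The last term matters in MMLV/VSV-G preparations, whose particles can give signal without a tag. Particle-free blanks measure only B, so matched untagged particles are then needed to find b.

These cells, however, received only the nanobody plasmid. With no Gag-Pol or VSV-G supplied, they make no such particles, and P is zero. The expression reduces to R = B + kC, for which untransfected medium is a suitable measure of B.

It follows that C = (R − B)/k. Fit k from the standards, subtract the equally diluted medium blank from each sample, and divide by k. Multiply by the dilution factor and average the dilutions that agree. The ordinary blank is sufficient here.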